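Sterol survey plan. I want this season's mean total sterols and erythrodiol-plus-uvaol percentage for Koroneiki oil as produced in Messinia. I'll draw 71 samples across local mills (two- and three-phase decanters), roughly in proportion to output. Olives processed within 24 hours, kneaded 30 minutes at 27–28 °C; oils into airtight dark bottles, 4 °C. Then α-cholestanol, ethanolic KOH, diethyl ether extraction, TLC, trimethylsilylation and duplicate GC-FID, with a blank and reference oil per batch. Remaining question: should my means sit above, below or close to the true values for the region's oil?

Both means should sit close to the true regional values. Sampling follows output, and with 71 samples the standard error is roughly an eighth of the between-sample standard deviation, or somewhat more if samples from one mill resemble each other.

Could the extra water in three-phase decanters skew things? Sterols, erythrodiol and uvaol are practically insoluble in water, so they stay with the oil, unlike the polar phenols. In any case, both decanter types are sampled roughly in proportion to production. Any difference between them is part of the oil as produced and belongs in the mean.

The processing conditions are ordinary, and cold, dark, airtight storage preserves these compounds. Adding α-cholestanol before saponification corrects total sterols for work-up losses, while the dialcohol percentage is a ratio within one chromatogram, so shared losses cancel. Blanks and reference oil will reveal contamination or drift. I can go ahead and report both means, with confidence intervals, as representative of this season's Messinian Koroneiki oil.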